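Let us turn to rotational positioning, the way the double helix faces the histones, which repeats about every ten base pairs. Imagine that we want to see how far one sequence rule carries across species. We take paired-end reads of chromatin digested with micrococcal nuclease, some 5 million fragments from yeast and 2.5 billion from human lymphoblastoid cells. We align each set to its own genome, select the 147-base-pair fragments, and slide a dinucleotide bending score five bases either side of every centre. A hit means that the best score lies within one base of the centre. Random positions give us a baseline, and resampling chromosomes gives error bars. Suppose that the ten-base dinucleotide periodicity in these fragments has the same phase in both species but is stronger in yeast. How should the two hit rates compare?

We have kept only fragments of exactly 147 base pairs, a small share of each library, and might wonder whether this skews the comparison. That length matches the nucleosome core, so these are the fragments whose midpoints best mark the dyad, which matters when a hit allows only one base of error. Other lengths would blur the centres and probably lower both rates. To reverse the ranking, however, the filter would have to favour periodic sequences very differently in the two species, and we have already found the stronger periodicity in the very yeast fragments being scored. Nor are we short of data, since even a few per cent of 5 million leaves roughly 100,000 fragments. The greater human depth adds precision without raising the expected rate.

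We therefore expect the higher hit rate in yeast, with both species above the random baseline of roughly three positions in eleven, or 27%. The shared phase lets one rule find the preferred orientation in both genomes, and the stronger yeast signal makes that orientation win more often.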